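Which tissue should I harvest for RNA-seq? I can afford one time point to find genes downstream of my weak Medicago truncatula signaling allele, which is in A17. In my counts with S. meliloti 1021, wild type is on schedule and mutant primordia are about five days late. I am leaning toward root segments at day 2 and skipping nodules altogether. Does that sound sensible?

Check the stage before buying libraries. Strain 1021 suits A17 relatively poorly and can inflate a weak allele's early lag despite normal controls, so you could miss a later function. Grow both genotypes with 1021 and, separately, S. medicae WSM419 at equal density. Inspect threads around day 3, then count primordia, white nodules and pink nodules around days 4, 10 and 18. If early defects persist with both, sequence early roots. If only maturation suffers with both, sequence developing nodules. Evidence across alleles is thin, so trust this pilot.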